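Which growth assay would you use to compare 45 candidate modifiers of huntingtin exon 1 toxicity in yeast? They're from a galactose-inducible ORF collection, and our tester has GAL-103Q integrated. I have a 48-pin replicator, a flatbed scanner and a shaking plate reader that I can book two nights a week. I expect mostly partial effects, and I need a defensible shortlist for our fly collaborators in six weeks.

I'd use liquid growth curves, which resolve partial effects better than pinned spots.

- Fit all 45, two empty vectors and a known suppressor in duplicate on one 96-well plate. Run four independent transformants on separate nights, shuffling positions.
- Pregrow in selective raffinose, then dilute to OD600 0.05 in 150 µL of selective 2% galactose. Read every 15 minutes at 30°C with shaking, ideally for 24 hours or more, and score area under the curve relative to vector.
- Pilot in week one, with and without an overnight preculture in selective 2% galactose. PolyQ can aggregate before a co-induced suppressor acts, and preinduction lets protected cells grow out. It can turn scattered colonies into even spots, but may matter less in liquid, so use whichever best separates your controls.
- Screen in weeks two and three. Then retransform the top ten, confirm by spotting from both precultures, and check 25Q growth, 103Q protein levels and [RNQ+] status to exclude artifacts.

If your controls don't separate within a booking, pin diluted, preinduced cultures onto galactose agar in quadruplicate and quantify daily scans instead.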